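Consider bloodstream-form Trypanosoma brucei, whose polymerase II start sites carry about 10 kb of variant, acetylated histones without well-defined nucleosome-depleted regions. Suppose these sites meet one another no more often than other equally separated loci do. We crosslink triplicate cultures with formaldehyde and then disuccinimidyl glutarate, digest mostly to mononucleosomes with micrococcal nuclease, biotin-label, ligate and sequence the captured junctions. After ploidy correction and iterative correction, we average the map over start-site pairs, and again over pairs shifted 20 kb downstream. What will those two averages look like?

Micro-C was developed in yeast and mammalian cells, and it relies on nucleosomes protecting DNA while leaving ends that can be ligated. Trypanosome histones are divergent, but their chromatin meets that requirement.

The main question is whether your start sites are recovered differently. Variant, acetylated nucleosomes are less stable and may be released or overdigested sooner. A twofold difference in recovery at each end would give roughly a fourfold difference in raw pair counts. However, that is a per-locus, multiplicative bias, which is what iterative correction removes, and a 10 kb domain is well resolved by bins of a few kilobases. A false focus would require two start sites to ligate preferentially beyond their individual efficiencies. With crosslinking holding fragments in place, there is little reason to expect much of that.

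Balancing also assumes that every locus has about the same total number of contacts. If start sites really make fewer local contacts, correction could inflate their distant ones. A 10% deficit would give, roughly, stripes raised by up to 10% and an intersection raised by up to 20%. A strong spot would need a much larger deficit and would come with obvious stripes.

I would expect the two averages to look essentially alike, with no distinct central spot. Shifting both loci along the chromosome by the same amount preserves their separation, so both will show ordinary distance decay and lie near one as observed over expected. Use that normalisation, since downstream shifts change the spacing of oppositely oriented sites. The start-site average may retain a faint cross, with a centre explained by the product of its arms.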